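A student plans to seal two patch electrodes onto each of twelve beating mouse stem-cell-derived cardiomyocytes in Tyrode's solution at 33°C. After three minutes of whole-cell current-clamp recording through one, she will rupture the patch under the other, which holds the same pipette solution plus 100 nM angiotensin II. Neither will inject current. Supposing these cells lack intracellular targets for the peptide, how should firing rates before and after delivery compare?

The obvious expectation is that firing stays the same. The peptide enters the cytosol, where it has no target, and it cannot readily cross the membrane to reach the outward-facing binding sites of surface angiotensin receptors.

What could undo this is the second break-in itself. Spontaneous firing depends on small diastolic currents, so a new leak or a change in cytosolic composition could alter the rate without any action of the peptide. However, both electrodes are sealed on before the baseline is recorded, so the mechanical disturbance and most of the seal leak are already present. Rupturing the patch within a good gigaseal opens the cell to the pipette, with little added path to the bath. The cell has also been dialysed for three minutes with the same solution, long enough for small ions to have largely exchanged in a cell this small. The second pipette therefore brings little that is new, and 100 nM peptide is osmotically negligible. Neither electrode injects current, and the added pipette capacitance is modest beside that of the cell.

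A brief disturbance at rupture or slight rundown is possible, and a cell that loses its seal would reveal itself by abrupt, sustained depolarization. None of this gives reason to expect a substantial, consistent shift in stable recordings. The straightforward expectation holds: across the twelve cells, firing rates after delivery should be about the same as before.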